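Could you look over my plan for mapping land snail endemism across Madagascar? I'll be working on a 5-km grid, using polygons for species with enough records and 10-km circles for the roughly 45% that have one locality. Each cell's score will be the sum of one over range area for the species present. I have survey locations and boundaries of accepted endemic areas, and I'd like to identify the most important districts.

Nearly half your species will have ranges of just 314 km², so they can dominate the scores and produce pinpoint hotspots. Compare your map with ones weighted by 1/(A + c), where A is range area, using c = 15,000, 60,000 and 120,000 km². The global starting value, 60,000, may not suit one island. Overlay survey density and your endemic areas. If pinpoints are few, or thorough surveys nearby lack those snails, add little or nothing. If they sit on collecting sites amid unvisited land, choose a c that fades them while accepted centers survive.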